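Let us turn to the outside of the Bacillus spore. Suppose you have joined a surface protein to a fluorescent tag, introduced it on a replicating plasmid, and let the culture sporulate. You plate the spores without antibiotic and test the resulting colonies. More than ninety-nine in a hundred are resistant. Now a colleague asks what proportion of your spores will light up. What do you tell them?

Tell them that you have to look. Resistance reports a gene, whereas fluorescence requires protein to be made, matured and attached, and many resistant spores can stay dark. Select a few hundred spores in brightfield, score them against an untagged control, and divide the fluorescent number by the total. Whenever that proportion matters, integrate a single copy of the fusion into the chromosome. You will lose brightness, but can expect labeling of around ninety percent or better. This expectation rests on one species' exosporium proteins, so count your own strain too.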